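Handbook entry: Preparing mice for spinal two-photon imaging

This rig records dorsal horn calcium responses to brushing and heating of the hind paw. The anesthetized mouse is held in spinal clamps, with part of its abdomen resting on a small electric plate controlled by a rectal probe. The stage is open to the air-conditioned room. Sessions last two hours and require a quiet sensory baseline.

Measure skin–plate temperature before imaging.

1. Once core temperature stabilizes, place a thin calibrated probe under the abdomen, directly over the heating element. This patch replaces heat lost across the body, so it can exceed nociceptor threshold, around 40–42 °C, despite normal rectal readings.
2. Log other contact sites and the back separately, because averages hide hot spots.
3. If contact exceeds about 39 °C, enclose the stage in air near 36 °C, which lets the plate run cooler.
4. Measure again, because lingering noxious heat might suppress paw responses.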